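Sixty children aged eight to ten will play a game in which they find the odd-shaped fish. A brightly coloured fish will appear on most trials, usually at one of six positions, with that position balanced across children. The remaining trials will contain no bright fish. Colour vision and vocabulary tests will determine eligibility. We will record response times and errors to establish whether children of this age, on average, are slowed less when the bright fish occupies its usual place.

The quantity to be estimated is one group mean, with vocabulary used only for admission. Had we intended to correlate children's suppression with vocabulary, differences in capture could have passed for differences in learning, because more distractible children have more slowing to lose. That aim would call for adjustment using the trials without a bright fish, and for checking reliability after removing bivariate outliers. Our hypothesis involves no association across children, so the standard within-child comparison will be used.

We will discard practice trials, errors and responses faster than 200 ms. For every child, we will subtract mean response time with the bright fish in its usual position from mean response time with it elsewhere. These differences will be tested against zero with a two-sided t test at an alpha of .05.

We will present the mean, its 95% confidence interval and the corresponding accuracy comparison. A significant positive difference without an offsetting loss of accuracy will be taken as evidence that this age group learns to reduce interference from that position.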